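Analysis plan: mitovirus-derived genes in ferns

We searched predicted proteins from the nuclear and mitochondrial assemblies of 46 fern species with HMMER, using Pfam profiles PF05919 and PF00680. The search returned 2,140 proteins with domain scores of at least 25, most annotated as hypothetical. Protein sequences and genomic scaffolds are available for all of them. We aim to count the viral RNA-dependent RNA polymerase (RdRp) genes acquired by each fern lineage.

We will count a hit only if it fits an RdRp profile better than a reverse transcriptase (RT) profile. Both Pfam source alignments have included RT relatives, such as maturases, which ferns also encode. These can match strongly, so stricter E-values cannot be trusted to remove them.

We will build a tree from each source alignment, identify its groups using members of established function, and build separate RdRp and RT profiles. If our release is clean, we will skip splitting but still compare against RTs.

For every hit, we will calculate the RdRp bit score minus the RT bit score and retain positive differences. Near ties, defined using known RdRps and RTs withheld from profile building, will remain unresolved.

We will then exclude proteins with strong BLAST matches to RTs or RT-like PalmScan cores. Survivors must have both a PalmScan RdRp core and a BLASTP bit score above 50 against a known RdRp, although these checks are heuristic and not independent.

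Candidate trees will include RTs. We will report counts after each step and establish integration separately from host flanking DNA.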